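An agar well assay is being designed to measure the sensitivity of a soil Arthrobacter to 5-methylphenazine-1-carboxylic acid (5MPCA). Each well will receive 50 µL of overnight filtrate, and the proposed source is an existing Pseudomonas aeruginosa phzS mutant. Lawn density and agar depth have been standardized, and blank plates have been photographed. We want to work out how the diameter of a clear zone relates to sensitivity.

Zones form wherever diffusing inhibitor exceeds the lawn's tolerance. At the edge, C × f(r) = T, where C is starting concentration, f(r) describes dilution with distance, and T is tolerance. Disrupting Pseudomonas phzS can leave C near zero, so zones then reveal nothing about 5MPCA tolerance.

To raise C, use E. coli expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, grown at 30 °C under selection the lawn tolerates. To increase the mixture's potency, add 5 mM dithiothreitol, treating control filtrates identically. Reports conflict, so establish by LC-MS that C is substantial.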